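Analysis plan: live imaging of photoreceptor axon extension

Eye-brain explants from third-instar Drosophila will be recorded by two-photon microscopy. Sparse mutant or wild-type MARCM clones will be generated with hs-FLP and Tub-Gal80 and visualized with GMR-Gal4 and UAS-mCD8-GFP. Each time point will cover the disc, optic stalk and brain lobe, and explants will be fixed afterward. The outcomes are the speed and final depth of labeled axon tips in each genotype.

Tracking ordinarily starts from every fluorescent fiber, which here would add a false, deep, apparently stalled axon to each movie. Bolwig's nerve is expected to carry GFP in spite of Tub-Gal80, so clone-free explants should display one bundle extending through the stalk into the brain.

1. Because documentation of this labeling is slight, we will establish it in unshocked, full-genotype explants.
2. Before tracking, we will mask the nerve in all frames, recognizing it by its course across the disc to the larval optic neuropil and its lack of disc cell bodies. Its absence will prompt checks of tissue damage, imaging depth, driver and reporter.
3. Every accepted track must connect to a GFP-positive soma in the disc. Explants without such somata must produce zero tracks.
4. Staining after fixation will identify R8 by Senseless and R2-R5 by Ro-tau-lacZ. The nerve also carries the latter marker and will remain excluded.
5. Both genotypes will be processed identically. Only labeling across the whole photoreceptor field will be flagged as possible absence of Gal80.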